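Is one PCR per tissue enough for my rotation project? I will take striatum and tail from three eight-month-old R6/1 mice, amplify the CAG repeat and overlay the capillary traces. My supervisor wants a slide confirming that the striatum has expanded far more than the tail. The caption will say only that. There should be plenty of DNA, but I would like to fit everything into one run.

Yes, one reaction per tissue will do.

Replication becomes a concern when you want to measure the separate peaks within a broad striatal trace. Their heights and positions change somewhat from one PCR to the next, even when you load thousands of genomes from the same tube. If you meant to claim that the second peak in one mouse sat a few repeats above the second peak in another, you would first need six to eight independent PCRs from one extract to see how much that peak moves by itself.

Your caption, though, says only that striatum has expanded far more than tail. At eight months, you should expect a compact cluster from tail and a broad distribution reaching much longer lengths from striatum. Modest shifts in the local peaks cannot create or erase a contrast that large.

Set up your six reactions under the same conditions, add a no-template control and run them together. Then plot each mouse's two traces on a common size axis and use those overlays for the slide.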